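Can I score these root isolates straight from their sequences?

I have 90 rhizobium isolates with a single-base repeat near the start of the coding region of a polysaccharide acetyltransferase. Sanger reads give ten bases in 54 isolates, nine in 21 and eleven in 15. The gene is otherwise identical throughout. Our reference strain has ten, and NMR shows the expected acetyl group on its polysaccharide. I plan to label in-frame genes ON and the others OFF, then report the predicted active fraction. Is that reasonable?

Yes, scoring by reading frame is appropriate for this collection.

That rule can overcount when some isolates differ from a proven active length by three bases, six bases or another multiple of three. Those genes stay in frame but encode a protein with added or missing residues, which the enzyme may not tolerate. Such lengths need an assay before being called ON.

Your only in-frame length is ten, which is the very length whose activity you have demonstrated. Because the rest of the gene is identical, all 54 of those isolates encode the same enzyme as your reference. The nine-base and eleven-base alleles each shift the frame near the start, too early to spare a functional protein.

Go ahead and score 54 isolates ON and 36 OFF. The predicted active fraction is 54/90, or 60%, and no further assays are needed to support that prediction. In your methods, give the three observed lengths and state that the calls were made from sequence against a reference with confirmed activity.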